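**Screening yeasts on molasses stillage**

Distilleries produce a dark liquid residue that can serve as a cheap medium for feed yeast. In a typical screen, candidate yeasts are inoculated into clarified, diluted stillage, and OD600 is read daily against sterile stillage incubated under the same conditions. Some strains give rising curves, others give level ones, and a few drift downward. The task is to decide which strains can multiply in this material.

A hasty report would label the level strains non-growers and the falling strains lysed, although either group might have multiplied. If cells remove color, the lost absorbance is deducted from their turbidity, and sterile medium cannot track that loss. Wild-type and tolerant Clostridium thermocellum can lighten poplar hydrolysate enough to push readings below zero. That evidence is qualitative and comes from a different system, so test your own yeasts as follows.

1. Sample every culture immediately after inoculation and on each later day.
2. Read the mixed sample against water, diluting into the instrument's linear range.
3. Centrifuge it and promptly read the clear liquid at identical dilution and path length.
4. Calculate cell OD = whole-culture OD − supernatant OD.
5. Process sterile stillage likewise to detect precipitates.

Score growth when cell OD increases by more than the variation among replicates, and count cells in a chamber before rejecting any strain. The sterile supernatant reading minus the culture supernatant reading estimates how much signal was hidden. If that difference remains negligible throughout, the ordinary blank is sufficient.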